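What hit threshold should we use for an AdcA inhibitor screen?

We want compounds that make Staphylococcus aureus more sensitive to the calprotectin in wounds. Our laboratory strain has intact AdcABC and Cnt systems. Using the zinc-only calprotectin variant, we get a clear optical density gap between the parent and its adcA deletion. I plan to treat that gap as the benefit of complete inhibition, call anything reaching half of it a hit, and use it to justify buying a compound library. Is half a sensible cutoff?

Best answer: Benchmarking against the deletion is standard, but doing so with zinc-only protein may promise a benefit that disappears with native calprotectin. The variant leaves manganese and ferrous iron free, which seems to impede zinc uptake through staphylopine and make cells depend on AdcA. With wild-type protein, Cnt may cover the loss entirely.

Before buying anything, remeasure your benchmark with wild-type calprotectin. Start with 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc. Do not add excess manganese. Span doses from no inhibition to strong inhibition of the parent. Subtract blanks, calculate R as treated over untreated optical density for each strain, and take 1 − R(deletion)/R(parent) at each dose.

If that defect comfortably exceeds plate noise, base your cutoff on it and screen under those conditions. If it vanishes, no cutoff rescues the plan. Test cnt and double mutants to see whether both routes would need blocking.

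Evidence for this variant effect is narrow, so let your own strain's wild-type series decide the purchase.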